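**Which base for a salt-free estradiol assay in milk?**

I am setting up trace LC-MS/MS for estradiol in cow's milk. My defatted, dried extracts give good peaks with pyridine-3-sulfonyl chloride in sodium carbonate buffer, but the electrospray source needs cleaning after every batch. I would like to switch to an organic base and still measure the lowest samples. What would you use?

**Best answer:** Most people reach for DMAP, but expect it to cost you over half your product with that reagent, or about a third with dansyl chloride. An internal standard won't bring the signal back. DMAP does work with the aryl fluoride MPDNP-F, so choose by reagent.

Use quinuclidine free base in acetonitrile, enough to neutralize all the HCl, and try 60 °C for 15 minutes initially. It should match carbonate. Evidence is limited, so check absolute peak areas against carbonate reactions containing equal estradiol, with both sets desalted identically.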